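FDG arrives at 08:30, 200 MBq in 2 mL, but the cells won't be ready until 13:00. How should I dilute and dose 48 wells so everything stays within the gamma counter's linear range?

I'd aim for about 37 kBq per well at 13:00, dispensed from one master mix. The 270 minute wait leaves 18% of the activity, so you will have about 36 MBq, or 18 MBq/mL. That assumes 200 MBq at 08:30, so check the calibration time on the label.

Keep the stock shielded until about 12:50. Assuming 24-well plates, add 120 µL to 30 mL of warm uptake medium, giving roughly 73 kBq/mL at 13:00. Replace the medium in each well with 0.5 mL, which uses 24 mL and leaves enough for standards and blanks. For a 48-well plate, put the same 120 µL into 15 mL and give 0.25 mL per well. If the cells run late, use 145 µL at 13:30 or 175 µL at 14:00.

Many gamma counters are linear to around a million cpm, but check yours. If cells take up 1 to 5% and you count 90 minutes after dosing, each whole lysate holds about 0.2 to 1 kBq. At 40% efficiency, that is roughly 5,000 to 25,000 cpm, so one minute per tube is enough. For sparse cells or medium with normal glucose, uptake can fall well below 1%, and I'd use five times as much tracer.

Make three 50 µL standards from the mix, topped up to the lysate volume, to calculate percentage uptake. Stagger dosing and washing so incubation times match, and decay-correct everything to 13:00, since activity falls by about a quarter while 48 tubes are counted. Check that the counter isn't already correcting it.

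You can use the morning to test linearity with a twofold dilution series from about 50 kBq downwards, looking for where cpm per kBq drops at the top. If any samples later read too high, recount them after two hours, when they will have roughly halved. Keep the stock and waste well away from the counter.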